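Alkaline poplar liquor, extracted at pH 2, evaporated to an oil and neutralized with ammonia, can carry about four ammonium ions per p-hydroxybenzoic acid (pHBA), against one for pure pHBA. Planning from pure substrate then underestimates the salt load, and conversion of a concentrated feed, around 80 mM pHBA, can be poor. The evidence is thin, and concerns production of 2-pyrone-4,6-dicarboxylic acid by Novosphingobium aromaticivorans PDC2SastaW.

Every co-extracted acid consumes base and adds counterions, which likely explains the excess. Ammonium may cause the poor conversion, but so may co-extracted organics. The same ratio, extraction pH and tolerance shouldn't be assumed for another biomass or organism.

With any similar extract, record base demand, assay substrate and try a few dilutions. Track absolute ammonium, including additions for pH control, since even a low-ratio feed can supply too much. Treat 100 mM as a rough warning level for this organism.

If the cause matters, compare small buffered cultures given extract, pure substrate, and pure substrate with matched ammonium salt, keeping pHBA below 20 mM. If the extract and salt control fail alike, reduce ammonium. If only the extract fails, target organic inhibitors.

To bring the ratio near one, use the following workup, which applies to poplar heated in 1 M NaOH and then at pH 2 with sulfuric acid, each at 121 °C for one hour. For other material, confirm recovery at small scale.

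1. Adjust to pH 5.5 with 1 M NaOH and extract with ethyl acetate.
2. Back-extract 1500–1700 mL of solvent 20 times with 200 mL of water, maintaining at least 500 mL of solvent.
3. Concentrate the pooled 4000 mL of water to 220 mL.
4. Neutralize with ammonium hydroxide and dilute into medium. A workable feed contains 44.3 mM pHBA and 50 mM glucose.
5. Feed in steps at pH 7, keeping reactor pHBA below about 20 mM. Large single doses can convert incompletely even with pure pHBA, although step feeding alone may not rescue concentrated oil-derived feed.

This workup recovers pHBA about as well as the oil route and can give nearly complete conversion at this strength. It costs 20 extractions and nearly 4 L of evaporation, and leaves some acetate. The better conversion may come mainly from the weaker feed, so neither an advantage at equal strength nor success at higher strength is established.

Direct neutralization remains right for pure pHBA, and pH 2 extraction with evaporation suits samples meant only for chromatography. For a microbial feed, keep your workup if the extract performs like pure substrate, and dilute if that gives enough product. Otherwise, try pH 5.5 extraction with water back-extraction.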